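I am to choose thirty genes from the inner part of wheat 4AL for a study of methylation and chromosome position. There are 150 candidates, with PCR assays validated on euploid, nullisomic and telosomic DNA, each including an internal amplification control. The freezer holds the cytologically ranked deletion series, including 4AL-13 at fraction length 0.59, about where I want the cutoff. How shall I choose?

Failed reactions posing as deletions are the obvious concern, but the internal controls will expose them.

I am less comfortable letting an inherited stock define "inner". Such material can contain more than its description admits, and I would read the surplus as data. I recall that hamster cells used as receptor-negative controls can still take in targeted particles, probably through a native receptor, which then gets miscounted as nonspecific uptake.

My supposedly negative material is 4AL-13, and its surplus is a subtelomeric piece that escapes banding. Picking whatever amplifies from it could have me reporting methylation near the tip as typical of the interior.

So I will type the candidates on that line and at least two independent ones with more distal breaks, including the next one out. Only genes present in all of them qualify. Lone exceptions get retested, while a group missing from the less deleted lines gets a separate bin. Before picking my thirty, I will derive line contents and breakpoint order from the whole matrix, letting it overrule the published lengths.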